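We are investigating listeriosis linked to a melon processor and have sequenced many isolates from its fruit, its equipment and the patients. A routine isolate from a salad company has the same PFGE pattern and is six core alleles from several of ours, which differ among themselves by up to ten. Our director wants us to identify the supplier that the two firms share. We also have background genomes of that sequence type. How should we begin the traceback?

You could end up hunting a supplier that does not exist. Unconnected firms can harbor isolates closer to yours than yours are to each other, so cutoffs and UPGMA may both suggest a false link. First build a neighbor-joining tree, which tolerates unequal rates, from assembly-based or combined allele calls. Include unrelated PFGE matches and root on a background genome with another pattern. See whether the salad isolate lies inside the processor-and-patient clade, and confirm with whole-genome MLST or SNPs regardless. Let that placement, together with purchasing records, decide whether to widen the traceback.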